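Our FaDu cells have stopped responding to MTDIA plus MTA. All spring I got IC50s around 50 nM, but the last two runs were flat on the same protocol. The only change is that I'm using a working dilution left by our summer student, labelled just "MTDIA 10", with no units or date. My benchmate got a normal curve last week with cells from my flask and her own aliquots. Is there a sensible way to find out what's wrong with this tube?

My best bet is that the tube is more dilute than you assumed. If "10" means 10 µM and you treated it as 10 mM, every dose was a thousandfold too low, which would easily flatten the curve. Less likely, it has deteriorated with handling or was made up wrongly. Either way, the fix is a fresh dilution from a documented stock, and your benchmate's result largely clears the cells.

Ask the student or check their notebook first. After that, the quickest test is UV absorbance, since MTDIA absorbs near 275 nm. Dilute the tube and a trusted 10 mM stock 1:100 in buffer, and read them in a quartz cuvette against a solvent-matched blank. A 10 mM solution will give a clear peak, whereas 10 µM will look like the blank. This estimates concentration, but doesn't prove the compound is active.

To check activity, run the suspect tube beside your benchmate's MTDIA on your next plate, using your usual dilutions and your own MTA for both. Include vehicle, MTA alone and a few wells with both of her reagents. If her MTDIA works and yours doesn't, the tube is the problem. If it only works with her MTA, replace your MTA. If nothing works in your hands, compare medium, seeding density and timing with her.

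You can also add a short series treating the tube as 10 µM. A 1:100 dilution would then give 100 nM, which should inhibit growth noticeably. Match the vehicle, because that means 1% DMSO if the tube was made in neat DMSO.

Whatever you find, I'd retire the tube and exclude those two runs. Make single-use aliquots labelled with concentration, solvent, date and initials, and if the parent stock also fails, start again from powder.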